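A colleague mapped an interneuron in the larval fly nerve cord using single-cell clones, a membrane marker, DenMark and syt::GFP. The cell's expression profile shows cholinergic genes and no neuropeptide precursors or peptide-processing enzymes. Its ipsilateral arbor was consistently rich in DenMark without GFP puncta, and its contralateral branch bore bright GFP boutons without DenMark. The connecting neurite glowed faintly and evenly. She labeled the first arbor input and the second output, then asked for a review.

Compare the two markers branch by branch within one traced cell, as she has done. Her clones exclude overlap from neighboring neurons, and the consistent separation supports her assignment.

A DenMark-rich arbor without syt::GFP needs more scrutiny when the neuron makes a peptide. There the reporter can mainly follow dense-core vesicles, so bright terminals do not show that clear-vesicle synapses would be detected elsewhere. This cell is cholinergic and expresses neither peptide precursors nor the enzymes to process them. It has no substantial peptide pool for the reporter to follow, and its boutons are a reasonable internal control for synaptic vesicle labeling.

She should go ahead with the ipsilateral arbor as dendritic and the contralateral branch as axonal. The faint, even signal between them probably represents protein in transit and should not be scored as release sites. The figure should show each channel beside the membrane trace, with identical display settings for both regions. A second vesicle reporter and electron microscopy are unnecessary for this routine polarity assignment.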